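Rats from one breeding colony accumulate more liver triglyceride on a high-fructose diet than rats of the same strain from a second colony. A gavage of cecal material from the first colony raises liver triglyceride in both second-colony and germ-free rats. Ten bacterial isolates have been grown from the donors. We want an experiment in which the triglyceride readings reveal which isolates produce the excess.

Consider a simple model of a group's mean reading:

T = B + E × D × P

Here B is the background level and E is the microbial excess. D equals 1 when a driver is established, and P equals 1 when any partners it needs are present. Each is otherwise zero.

Cecal material supplies both D and P, giving B + E whatever the recipient originally carried. Its success therefore says nothing about the recipient's own P. An isolate supplies only D. If second-colony and germ-free rats lack its partners, a true driver yields B, exactly as an inert organism would.

We need recipients with D = 0 and P = 1. First-colony rats are known to have P = 1, so we should remove D from them and add isolates back. The procedure follows from this.

1. Pilot antibiotics for loss of the excess, and sequence to confirm that candidates fall while other residents remain. Removing P also lowers T, but would defeat the screen. Two weeks of vancomycin at 0.25 g/L in drinking water is a starting point borrowed from mice.

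2. Verify that T stays low throughout the feeding period without the drug. If no drug allows this, use pools and leave-one-out mixtures in second-colony rats, leaving single-isolate negatives unresolved.

3. After withdrawal, gavage one isolate per group daily for eight days, then start fructose. The daily mouse recipe is 10 mL of 48-hour anaerobic culture, pelleted and resuspended in 1 mL of saline, at 200 µL per animal.

4. Give saline to treated and untreated first-colony rats to estimate B and B + E, respectively. Give other treated rats an unrelated commensal, which should yield B, or the pool, which should approach B + E.

5. Test each isolate against B. Subtracting B and dividing by E gives the fraction restored, (isolate − baseline) / (untreated − baseline). Check community recovery by fecal sequencing.

6. Retest hits in germ-free and second-colony rats. A negative there could mean that either D or P stayed zero, so it cannot refute the hit.

The model is idealized and its support comes from limited mouse work, so confirm dosing and engraftment in rats.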